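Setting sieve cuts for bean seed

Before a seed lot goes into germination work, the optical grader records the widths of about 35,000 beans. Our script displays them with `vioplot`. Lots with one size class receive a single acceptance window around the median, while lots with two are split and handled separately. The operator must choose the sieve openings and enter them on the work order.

Run `diptest::dip.test(width)` and replot the widths before choosing any sieve. Default `vioplot` can fuse equal classes some 2.5 within-class standard deviations apart, even in lots this large. Your window would then be centred on the valley between them.

1. Test the full-precision readings, as coarse rounding can mislead. Hold the single-window order if p is small, because that is evidence against one mode.
2. Draw `DataVisualizations::MDplot` and a histogram with narrow bins. Require agreement, since a minor ripple is no basis for splitting a lot.
3. Where two peaks are supported, put the dividing sieve near their valley. Expect some crossover, because the classes overlap.
4. Where none of the checks shows a split, find out what they could miss. Apply them to simulated lots of the same count, with one class or two separated by 2 to 3 standard deviations, using about 100 repeats each. A minority class is harder to detect.
5. Only then order the single window. Note "no evidence of multimodality", the functions and the detectable gap, so nobody assumes the lot was proved homogeneous.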